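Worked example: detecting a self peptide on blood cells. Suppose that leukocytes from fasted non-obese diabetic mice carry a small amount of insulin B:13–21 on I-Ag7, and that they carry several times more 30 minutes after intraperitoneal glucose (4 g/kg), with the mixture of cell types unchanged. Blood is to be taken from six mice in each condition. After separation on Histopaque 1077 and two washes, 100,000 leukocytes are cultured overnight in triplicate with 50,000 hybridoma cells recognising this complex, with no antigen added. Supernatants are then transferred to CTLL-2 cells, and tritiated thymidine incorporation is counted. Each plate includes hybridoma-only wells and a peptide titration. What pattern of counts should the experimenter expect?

I start with what the counts represent. Peptide on I-Ag7 triggers the hybridoma to release IL-2, which drives CTLL-2 thymidine uptake. With no antigen added, the signal depends on complexes that the leukocytes bring with them, so I first wonder whether preparation removes those. Histopaque 1077 discards most granulocytes but retains B cells, monocytes and dendritic cells, the presenters I need. I-Ag7 holds some peptides loosely, but B:13–21 is the more stable of the two neighbouring insulin registers, and neither the gradient nor neutral washes should strip it. Any dissociation would affect both groups and would have to be nearly complete to hide a severalfold difference.

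Could the medium supply antigen instead? Fetal bovine serum contains insulin with the same B:13–21 sequence. However, ordinary serum-containing medium provides roughly picomolar amounts, far below what these cells generally need to present peptide from intact insulin. A supplement containing micrograms of insulin per millilitre would matter, but none is described.

Then I consider what else reaches the readout. The washes remove plasma glucose, insulin, anticoagulant and Histopaque. Transferring supernatant keeps the dividing hybridoma out of the counts. Spent medium can carry unlabelled thymidine and leukocyte cytokines, but hybridoma numbers are equal, and unstimulated leukocytes make little IL-2. I see no reason for either to differ enough to imitate or cancel the effect.

I therefore expect the lowest counts from hybridoma-only wells, a small increase with fasted leukocytes, and clearly higher counts with leukocytes taken after glucose. Some fasted mice may sit close to background. The peptide titration, with presenting cells, should rise with dose and then plateau. Because both cellular responses are nonlinear, several times more complex need not produce the same fold increase in counts.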